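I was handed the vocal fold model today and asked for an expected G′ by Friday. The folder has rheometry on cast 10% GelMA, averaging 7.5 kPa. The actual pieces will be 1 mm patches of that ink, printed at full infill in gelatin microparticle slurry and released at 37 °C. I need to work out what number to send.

Those readings came from uninterrupted gel, whereas my patches will form around slurry particles that probably melt out and leave pores everywhere. Full infill won't prevent that. If I just corrected for slight dilution and porosity, I'd get around 2.5 kPa, missing a drop that can exceed tenfold.

So I'll divide by 15–20 and send "roughly 0.4–0.5 kPa, order of magnitude only, perhaps softer." That factor is thinly supported, so I'll also book the rheometer, test three print batches against castings under identical conditions, and substitute my own ratio.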